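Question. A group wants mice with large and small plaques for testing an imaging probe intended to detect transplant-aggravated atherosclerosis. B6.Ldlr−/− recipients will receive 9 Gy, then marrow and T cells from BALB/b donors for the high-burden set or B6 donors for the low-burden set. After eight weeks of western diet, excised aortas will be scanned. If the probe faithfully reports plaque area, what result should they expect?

Model answer. The sets are labelled by one property of the graft, its compatibility, yet come from sources that differ in many. A replacement tissue brings its own inherited tendencies, so the outcome reflects these as well as any reaction to the host.

Here the graft provides both alloreactive T cells and plaque-forming macrophages, and BALB strains resist atherosclerosis whereas B6 is susceptible. The supposed high-burden set could therefore give the weaker signal, and an accurate probe might be rejected.

They cannot count on the intended order. BALB/b grafts can yield smaller plaques than B6 grafts even though their T cells enlarge plaques, probably because donor background outweighs alloreactivity. The size of this effect is uncertain and laboratories disagree, so the ranking needs checking by histology of the root and whole aorta.

Both sets should instead receive five million BALB/b marrow cells, with five million BALB/b T cells added for the high-burden set only. Marrow alone causes little graft-versus-host disease, so the T-cell recipients should now give the stronger signal. A concurrent pair given B6 marrow with and without B6 T cells serves only to test whether the increase requires a mismatch, and should show little difference.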